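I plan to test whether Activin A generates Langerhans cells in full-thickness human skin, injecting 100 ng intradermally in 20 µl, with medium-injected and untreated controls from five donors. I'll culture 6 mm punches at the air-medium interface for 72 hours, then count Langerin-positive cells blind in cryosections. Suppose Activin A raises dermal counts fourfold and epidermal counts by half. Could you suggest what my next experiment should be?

My first question is where the extra cells come from. The explant has no blood supply, so they must reflect local differentiation, proliferation, survival or redistribution. Simple migration from the epidermis should deplete it, and the count there rises by half. Still, culture itself makes Langerhans cells leave, so Activin A could be retaining cells in both layers.

I then go through what else touches the tissue. The needle, injected volume, punch and air exposure all provoke migration, but the medium-injected controls share them. Serum, if used, supplies TGF-β and activin-binding proteins, so it could modify the response without creating the difference alone. Tubes and syringes can adsorb Activin A, which would weaken the effect. Freezing and staining are also shared. The unmatched ingredients are any carrier, reconstitution buffer and endotoxin in the protein stock. Trace endotoxin would tend to drive cells out of the epidermis, so it fits poorly with gains in both layers, and I would simply match the vehicle next time.

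Removing the epidermis would test the source, but adds its own effects. Dispase digests basement membrane and can clip surface proteins, so I would use it cold, wash thoroughly and treat all arms alike. It can also leave follicular epithelium containing Langerhans cells, which I would look for with keratin staining. Separation removes keratinocyte signals too, so a negative result would not exclude dermal precursors.

My next experiment would therefore be to separate the skin before treatment and culture dermis and epidermis individually for 72 hours with Activin A, matched vehicle, or Activin A plus follistatin, keeping intact skin as the positive control. I would count Langerin-positive cells at time zero and at the end, including those in the medium, and co-stain for CD1a, EpCAM and Ki-67. I expect an increase in isolated dermis. A follistatin-sensitive rise above starting numbers, with little proliferation, would support differentiation from resident dermal precursors, and Birbeck granules would strengthen their identification as Langerhans-type cells.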